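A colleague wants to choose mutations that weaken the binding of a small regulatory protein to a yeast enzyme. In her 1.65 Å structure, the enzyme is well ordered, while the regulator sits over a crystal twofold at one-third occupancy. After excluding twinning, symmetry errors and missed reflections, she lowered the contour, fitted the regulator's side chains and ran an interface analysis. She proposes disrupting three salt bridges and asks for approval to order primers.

The primers should wait. Her map overlays two orientations of the regulator, so those salt bridges may have been built into the wrong molecule's density.

She should rebuild in an ordered supercell, tripling an axis along which both orientations and an empty site fit the space group without clashing. For a, that means reindexing to (3h, k, l) and modelling three translated enzymes and one regulator at full occupancy.

Crucially, the unmeasured reflections must receive free-R flags too, with existing flags preserved. This makes REFMAC5 fill in calculated map terms and show each orientation separately.

She should correct the regulator and one enzyme, recreate the other enzymes every round, and refine with NCS restraints. Because the map is heavily model-biased, each salt bridge needs sound rotamers and contacts.

The deposited model belongs in the original cell, with duplicates removed and the regulator and its solvent at 0.33, after one refinement against the original data. This procedure is only lightly tested, so she should review R-free and interface difference peaks there before repeating the analysis and choosing mutations.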